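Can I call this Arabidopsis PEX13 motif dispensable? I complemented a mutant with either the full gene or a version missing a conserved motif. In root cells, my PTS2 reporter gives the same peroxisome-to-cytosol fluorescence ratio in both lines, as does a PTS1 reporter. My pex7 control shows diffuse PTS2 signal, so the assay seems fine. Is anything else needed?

Not yet, because surplus PEX7 can keep cargo arriving even when its recycling is impaired, and your control cannot reveal that surplus. Partially knock down PEX7 in both lines to a level where the full-length line still imports, and confirm matching amounts by immunoblot. Calibrate this yourself, since the evidence comes from yeast. Then remeasure. A new PTS2 gap with normal PTS1 import means the motif matters when PEX7 is limiting. Also fractionate undepleted plants, since extra PEX7 in the mutant's organelle pellet suggests trapping. Until then, the motif's role remains open.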